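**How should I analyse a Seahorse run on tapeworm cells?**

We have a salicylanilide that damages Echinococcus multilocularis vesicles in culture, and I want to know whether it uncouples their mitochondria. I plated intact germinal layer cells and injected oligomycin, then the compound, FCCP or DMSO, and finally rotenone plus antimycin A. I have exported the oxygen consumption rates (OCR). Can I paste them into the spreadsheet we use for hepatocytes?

**Best answer**

Look at the final injection first. Your spreadsheet probably subtracts whatever remains as non-mitochondrial, but these cells can keep consuming oxygen at an unchanged rate after rotenone plus antimycin A. Subtraction then leaves almost nothing, and ratios built on it become unstable. The mitochondria still respond to FCCP, so their share is simply unknown.

This insensitivity rests on one laboratory's observation. Test the inhibitors against vehicle, and check your stocks on the hepatocytes. If the parasite trace drops to a clear plateau, keep the correction. If it stays flat, take each well's unsubtracted readings on either side of the compound injection and calculate:

**Relative increase = (OCR after − OCR before) / OCR before**

The denominator must sit well above cell-free background. Compare with DMSO and FCCP on each plate in at least three independent experiments, titrating your compound and FCCP separately.

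Then treat cells for one hour, starting at 10 µM, stain with 0.1 µM TMRE for 30 minutes, wash and image. Lower fluorescence per aggregate area, together with higher OCR, supports uncoupling.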